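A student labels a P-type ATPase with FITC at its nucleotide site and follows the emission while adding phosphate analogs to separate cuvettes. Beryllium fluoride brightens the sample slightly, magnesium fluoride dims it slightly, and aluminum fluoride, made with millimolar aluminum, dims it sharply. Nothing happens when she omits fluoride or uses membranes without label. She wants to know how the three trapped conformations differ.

**Question 1. Does the sharpest drop identify the largest domain movement?**

No. Aluminum fluoride can cause heavy, apparently nonspecific quenching of FITC. Conformational signals may be under a tenth of baseline and are easily buried. Direct reaction with the dye is suspected but unproven, and each pump needs checking. A response from free dye or denatured labeled membranes given the complete mixture would reveal interference.

**Question 2. Why did her controls give no warning?**

The quenching requires dye and metal fluoride complex together. One control lacked the complex and the other lacked the dye, so both would stay flat however severe the artifact was.

**Question 3. What comparison should she make?**

She should drop the aluminum trace and generate true E2P with 5 mM MgCl₂ and 5 mM phosphate in potassium-free buffer. For that reference and the two remaining analogs, she should calculate 100 × (plateau − baseline)/baseline, corrected for dilution and drift. Agreement in direction and size supports an E2P-like arrangement near the dye. The aluminum state calls for structural work or radioligand binding.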